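Plankton surveys use a genus-specific PCR to list the *Pseudo-nitzschia* diatoms in seawater. In the Arctic, the primers also copy DNA from a common diatom of another genus, adding a false species unless products are identified against sequenced references. Specificity, in general, is established only for the material in which it was tested.

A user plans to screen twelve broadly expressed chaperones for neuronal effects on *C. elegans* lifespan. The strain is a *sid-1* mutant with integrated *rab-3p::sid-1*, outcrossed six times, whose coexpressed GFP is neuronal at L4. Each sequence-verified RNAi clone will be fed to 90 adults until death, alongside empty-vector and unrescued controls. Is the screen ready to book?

The targeting is documented in one setting and will be used in another. Under those circumstances, things absent from the original test can be selected too, and their signal goes under the target's name. Your promoter is like the primer pair, and the aging worm is the new ocean. Hits arising elsewhere would be listed as neuronal, and the unrescued control would not flag those caused by the transgene. Unlike a stray PCR peak, another tissue's share of a survival curve cannot simply be subtracted, so it needs its own experiment.

We ask for validation first, because *rab-3* transgenes can express in the intestine from about adult day 5, and a *rab-3p::sid-1* strain can respond to intestinal RNAi. Onset may vary between constructs. Image yours on days 1, 5 and 10 against nontransgenic worms of the same age. Test it with intestinal *elt-2* RNAi and, since developmental tests can miss late activity, measure reporter silencing in aged guts. Retest hits in an *nhx-2p::rde-1* intestinal strain. Without evidence excluding the gut, label each hit "neurons, intestine or both".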